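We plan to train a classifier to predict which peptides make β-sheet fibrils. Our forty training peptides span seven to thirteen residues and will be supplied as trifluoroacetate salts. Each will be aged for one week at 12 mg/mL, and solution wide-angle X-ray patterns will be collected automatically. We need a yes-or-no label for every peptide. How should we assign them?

A single rule will have to hold across many variants. If it depends on a feature that only some true positives display, the others become confident negatives. Sugar analysts meet this in zebrafish eggs, where an enzyme used to reveal terminal galactose ignores it when it is linked to another galactose.

The tempting rule for you is the 4.8 Å strand reflection. Like that enzyme, it responds to the surroundings as well as to the thing sought. Your labels would err towards "no", and the classifier could learn one packing style while you believed it was learning sheet formation.

Genuine β-sheet fibrils can be missing this reflection, and oblique packing is the suggested reason. A peak around 6 Å may come from their stacked sheets, so don't dismiss it for lying outside 8–12 Å, or accept it as proof.

Remove trifluoroacetate and collect amide I infrared spectra in D₂O, keeping concentration, acidity, counterion and age the same as for scattering. Assign "yes" for a strong, narrow band near 1620 cm⁻¹ plus fibrils by cryo-electron microscopy. Assign "no" when both are absent, and leave peptides with only a missing X-ray peak unlabelled until checked.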